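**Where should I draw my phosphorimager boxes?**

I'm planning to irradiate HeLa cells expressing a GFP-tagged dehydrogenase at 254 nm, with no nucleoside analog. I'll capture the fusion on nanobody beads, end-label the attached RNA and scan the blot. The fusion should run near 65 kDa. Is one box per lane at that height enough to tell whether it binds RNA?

**Best answer:** Let an anti-GFP probe of that same membrane place the boxes. Give each reactive band its own, including the space just above it, and count only signal missing from both untagged and unirradiated cells.

A single box could read as background while a scarce, slower form holds the label. That happens with yeast Cyp4, though it's a lone example judged by eye, so your blot will have to show whether it applies.

If a minor band scores, particularly one below 65 kDa, lyse cells straight into denaturant and compare them with lysate left for increasing times. A band that grows is probably a handling artifact, though the enzyme remains a candidate. Signal with no matching GFP band calls for a denaturing purification to check for a passenger protein.

An empty 65 kDa box wouldn't prove that form inactive, because counts also depend on labeling efficiency. If a minor band passes both controls and is present after direct denaturation, report a candidate binding subpopulation and find out what the band is.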